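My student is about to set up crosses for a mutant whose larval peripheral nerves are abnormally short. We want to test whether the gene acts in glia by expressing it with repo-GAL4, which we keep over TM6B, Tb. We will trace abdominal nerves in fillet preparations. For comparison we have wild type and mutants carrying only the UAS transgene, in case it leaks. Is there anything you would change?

Add homozygous mutants that carry the driver but no rescue transgene, and make them your baseline. The UAS-only group covers leak but misses what the driver chromosome does. Because repo-GAL4 interrupts a gene controlling glial differentiation, you are introducing another mutation. In a susceptible mutant, one copy can cut nerve length nearly in half, so a large recovery might merely bring your rescue larvae level with the UAS-only controls. How widely this occurs is unknown, and comparing driver-only with plain mutants will tell you whether it applies here.

Have your student take the driver from one stock for both crosses, use identical reporters, and dissect only non-Tubby larvae of the same stage. Trace the same nerves in each animal and average within larvae.

Call the group means W for wild type, D for driver-only mutants and R for rescue larvae. The length regained is R − D, which needs a confidence interval, and the proportion regained is (R − D)/(W − D).

Confirm any gain with another driver. Bear in mind that gcm-GAL4 is also active in hemocytes, so it cannot establish glial action by itself.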